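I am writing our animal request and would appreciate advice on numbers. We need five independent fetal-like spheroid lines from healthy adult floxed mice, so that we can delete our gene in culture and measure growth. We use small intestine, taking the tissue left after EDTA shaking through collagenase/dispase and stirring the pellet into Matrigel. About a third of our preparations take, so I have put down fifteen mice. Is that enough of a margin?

That success rate is typical of direct embedding, and you should be able to improve it enough to spare many of those animals. These cells establish much more dependably when they first adhere to an exposed gel surface.

Begin with a pilot of about three mice, since the supporting experience comes from a single lab. Plate half of each digest as you do now. Take up the rest, after washing, in liquid EGF/Noggin/R-spondin medium, with no Matrigel in it. Lay 250 µL onto 150–200 µL of previously set gel in each well of a 24-well plate. Wait one hour at 37°C, withdraw the fluid gently, and seal the attached cells under 100–150 µL gel. Feed both sets with that medium plus 10 µM Y-27632 for 48 hours, then with basal medium every other day.

Count clear cysts at about six days, and verify that they keep expanding in domes without mesenchyme or growth factors. If the layered wells are consistently productive, request six or seven mice in total, counting the pilot lines toward your five. If not, troubleshoot attachment before raising the number.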